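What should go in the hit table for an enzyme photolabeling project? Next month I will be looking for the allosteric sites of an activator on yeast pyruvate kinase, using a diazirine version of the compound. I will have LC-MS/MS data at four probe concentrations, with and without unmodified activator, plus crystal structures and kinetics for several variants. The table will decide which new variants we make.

Include every reproducible adduct, and let competition by the activator determine its rank. At the top, put sites that label at low probe concentration, reach a plateau and lose labeling with 100-fold excess activator relative to matched vehicle. Judge the titration by each peptide's trend, since absolute efficiencies compare poorly between peptides. Mark gaps in coverage as untested.

Enter sites that show no competition as unresolved, with a column for independent evidence of a nearby pocket. On a helix, that pocket may be one or two turns from the modified residue.

Most people would delete those rows. But in the HCN1 channel in detergent, propofol fails to clearly block an AziPm adduct right beside a probable propofol site, so deletion can sacrifice a lead. It remains open whether that adduct reflects drug binding or just a sticky probe. Carrying the lesson over to a soluble enzyme is a precaution, with no demonstrated gain in hit rate.

Make variants at the top-ranked sites first, followed by the unresolved sites that your crystal structures or kinetics support.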